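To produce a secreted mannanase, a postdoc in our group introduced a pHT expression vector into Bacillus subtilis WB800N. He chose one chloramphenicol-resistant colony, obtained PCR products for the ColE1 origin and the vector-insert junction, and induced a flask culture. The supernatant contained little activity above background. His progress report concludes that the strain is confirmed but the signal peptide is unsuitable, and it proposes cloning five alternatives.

The report may be blaming secretion for a clone that has no replicating plasmid. WB800N already carries the ColE1 origin on a chromosomal pBR322 derivative, together with bla, much of tetA and a cat gene disrupted by neo. His origin band is therefore uninformative. The vector can also cross into those shared sequences, preserving resistance and the junction band while lowering gene dosage.

Before cloning anything, he should purify this isolate and several others, and extract plasmid from them and from the untransformed strain. The cells need 30 minutes at 37 °C in 1 mg/mL lysozyme first. He should compare each extract, uncut and digested, with the starting vector. An acceptable isolate shows free plasmid and the entire digest pattern, neither of which appears in the untransformed control. Cells harvested after induction need the same check.

Weak activity does not itself demonstrate integration, whose effect on yield has not been quantified. If verified isolates also secrete poorly, trying other signal peptides is sensible. Doing that work in the markerless strain KO7 would remove this ambiguity.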